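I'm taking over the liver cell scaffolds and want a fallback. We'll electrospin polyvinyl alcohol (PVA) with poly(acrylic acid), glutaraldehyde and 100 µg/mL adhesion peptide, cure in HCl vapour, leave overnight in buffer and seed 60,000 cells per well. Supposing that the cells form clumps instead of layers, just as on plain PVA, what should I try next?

Before calling an ingredient ineffective, I should ask whether it lasts through the processing. Weak associations give way during extraction, and the result looks as though they never existed. RNA–DNA hybrids at freshly induced yeast genes can go undetected in purified DNA, probably because they don't survive its preparation, even while stable hybrids elsewhere show up well.

Our overnight buffer is such an extraction. Curing makes the fibres withstand it, but the peptide seeps out. Clumping would then tell me nothing about whether these cells recognise that peptide, and raising the loading wouldn't rescue things.

I'd spin a new batch and change the first liquid it meets. Strong base at that point keeps the peptide in, which I couldn't have deduced, and which remains unexplained. The cured mats would stay under vacuum until going into 1 M NaOH for 12 hours at room temperature, followed by medium washes until the pH settles at its usual value. I'd compare them with NaOH-treated plain PVA, shaking at 50 rpm for ten minutes a few hours after seeding.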